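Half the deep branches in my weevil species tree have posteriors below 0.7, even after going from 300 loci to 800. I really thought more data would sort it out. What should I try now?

Find out whether those branches reflect noisy gene trees or real conflict before sequencing anything else. Assuming these are ASTRAL local posteriors, get the three quartet frequencies per branch (-t 2 in ASTRAL-III), then compare them with a run using the 200 or so loci with the best-supported trees.

At deep weevil divergences, gene tree error is my first suspect, and it's likely if the better loci favor one resolution more strongly. Try weighted ASTRAL, which takes little time with existing trees, or collapse branches below 10% standard bootstrap. For coding loci, rebuild trees from amino acids or first and second codon positions, since third positions are often saturated.

Next, check for patchy or contaminated data. If the added 500 loci mostly lack key lineages, they contributed little to those branches, which will show as a low effective number of genes. If a typical locus lacks roughly 80% or more of your species, scattered across the tree, weighted ASTRAL may lose its advantage, so run Asteroid and unweighted ASTER (the newer ASTRAL) alongside ASTRAL-III. Remove fragments and suspected paralogs, run TreeShrink, and try dropping unstable taxa, because one rogue can depress support along much of a backbone.

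If frequencies stay near one third each even with clean, informative loci, you probably have a rapid radiation. Two common resolutions and one rare one would instead suggest introgression or systematic bias.

As a fallback, compare a concatenated amino acid analysis under a site-heterogeneous model, run the polytomy test (-t 10), and report stubborn nodes as unresolved. Spend any further money on taxa that break up long branches.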